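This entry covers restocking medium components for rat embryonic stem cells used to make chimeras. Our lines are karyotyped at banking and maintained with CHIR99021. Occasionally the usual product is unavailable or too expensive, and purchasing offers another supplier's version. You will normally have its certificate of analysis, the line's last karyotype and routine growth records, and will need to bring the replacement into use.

Compare karyotypes before switching. Despite similar stated purity, another supplier's CHIR99021 can double aneuploidy or worse within a week in cultures that look healthy.

1. Keep working stocks frozen or in the old product, because switching back will not restore lost chromosomes. Reserve old compound as a control.
2. Split one karyotyped vial between media differing only in inhibitor source, so both cultures share a history.
3. Grow both for at least three passages of about 48 hours, allowing segregation errors to accumulate.
4. Score about 55 G-banded metaphases each, blind. This usually detects a 25-point drop, whereas twenty reveal only gross effects.
5. Calculate p_old − p_new ± 1.96 × √[p_old(1 − p_old)/n_old + p_new(1 − p_new)/n_new] to allow for sampling error. Here p is the euploid fraction and n counts metaphases.
6. Switch only if euploidy meets the injection threshold and the interval excludes an unacceptable drop. Score more if it is inconclusive.
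7. Log supplier and lot for traceability, and karyotype again before injection.

Evidence on how often suppliers differ is thin, so test each one.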